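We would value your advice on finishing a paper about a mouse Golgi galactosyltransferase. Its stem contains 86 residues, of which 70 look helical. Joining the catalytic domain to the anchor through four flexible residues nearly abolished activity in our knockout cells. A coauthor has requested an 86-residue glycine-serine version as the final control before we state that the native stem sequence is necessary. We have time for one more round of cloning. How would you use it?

Clone a linker of about 46 residues together with the requested 86, and test both beside your four-residue construct and wild type. The number comes from (1.5 × 70 ÷ 3.5) + 16, using the approximate span in ångströms of helical and extended residues. Because those spans differ, your coauthor's control does not reproduce the stem's geometry. It could underperform through excess length, seeming to confirm a requirement that does not exist.

The estimate considers only maximum reach and has not been validated. With a single round available, I would include 38 and 54 as well.

For every construct, record cellular galactosylation and lysate activity relative to enzyme level, counting cleavage products that should retain an intact catalytic domain. Use organelle markers to see whether weak variants are stuck in the endoplasmic reticulum.

Write the paper around the top performer. If it equals wild type, state that the sequence is not needed for activity under your expression conditions. Reserve claims about stability and self-association until you have cycloheximide chase and co-immunoprecipitation data.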